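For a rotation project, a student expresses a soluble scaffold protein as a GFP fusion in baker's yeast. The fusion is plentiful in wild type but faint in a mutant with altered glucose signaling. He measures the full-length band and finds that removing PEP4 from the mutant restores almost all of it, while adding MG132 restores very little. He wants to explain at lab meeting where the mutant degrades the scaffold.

**1. Does such complete rescue identify the site?**

No. It shows that the loss requires Pep4. Vacuolar proteolysis also supplies amino acids, so removing it could alter TORC1 signaling and prevent a phosphorylation that triggers degradation. The scaffold could then recover fully without ever visiting the vacuole. This mechanism remains a hypothesis of unknown frequency, so he must check his own protein.

**2. What should he do?**

Above all, he should locate the recovered scaffold. He should image wild type, the signaling mutant, pep4Δ and the double mutant with the vacuolar dye CMAC, recording vacuolar and cytoplasmic intensities separately. Undigested cargo should collect in the lumen.

He should then seek delivery in the mutant with working proteases. Because GFP outlasts its fusion partner there, delivery leaves luminal fluorescence and a band around 27 kDa. The ratio free GFP / (free GFP + full-length scaffold) should be higher than in wild type and fall when PEP4 is deleted. An endocytosed transporter such as Mup1-GFP after methionine addition provides a positive control.

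Next, he should compare migration across strains with and without phosphatase treatment. Reduced phosphorylation in the rescued strain points toward an upstream change. He should also examine cell-to-cell variation in separately grown cultures, since blots conceal rescue restricted to some cells.

Lastly, he should show that his MG132 treatment stabilizes an established proteasome substrate and perform a cycloheximide chase in the double mutant. Persistent decay suggests another route, which he can test by blocking both pathways. Untreated levels are needed too, as cycloheximide itself activates TORC1.

**3. What can he say at lab meeting?**

Luminal accumulation together with Pep4-dependent GFP release supports vacuolar degradation. Cytoplasmic recovery means that the loss depends on vacuolar proteases, perhaps indirectly, with the site still unknown. With only his present blots, he should say, "The loss needs Pep4 and responds little to MG132, which fits either digestion in the vacuole or an indirect effect of vacuolar function on stability."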